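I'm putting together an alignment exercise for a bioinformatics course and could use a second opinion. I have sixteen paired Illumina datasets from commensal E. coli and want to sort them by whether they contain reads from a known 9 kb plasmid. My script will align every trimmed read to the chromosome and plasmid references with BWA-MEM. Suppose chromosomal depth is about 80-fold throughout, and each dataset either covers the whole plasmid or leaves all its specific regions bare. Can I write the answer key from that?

Yes, you can. False absences are a concern when the search is run on an assembly, because SPAdes can discard an entire E. coli plasmid from its graph and contigs despite having adequate reads. Your script aligns the reads themselves, so no assembly step stands between the data and your answer. Your key also describes what the files contain, which is exactly what the alignment measures.

Run the script as written, sort the alignments, and calculate depth at each position. For each dataset, tabulate chromosomal depth, the fraction of the plasmid covered, and coverage across the plasmid-specific regions. Those are the three figures your students will need in order to reach the same answer.

With the pattern you describe, the datasets fall cleanly into two groups. Enter "plasmid reads present" for those with coverage across the whole target, enter "not detected in the reads" for those with bare specific regions and 80-fold chromosomal depth, and use that table as the key.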